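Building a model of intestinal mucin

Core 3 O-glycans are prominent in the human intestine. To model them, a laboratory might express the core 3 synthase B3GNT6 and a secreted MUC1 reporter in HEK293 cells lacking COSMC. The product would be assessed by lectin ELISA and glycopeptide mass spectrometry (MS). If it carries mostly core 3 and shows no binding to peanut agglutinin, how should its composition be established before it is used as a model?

Predominant core 3 does not exclude core 1. MUC1 made this way gives a minor set of glycopeptides assigned as core 1 by MS, although peanut agglutinin ELISA apparently fails to detect them. Because laboratories do not all obtain the same result, each should examine its own preparation. Dropping core 1 from a closed search merely guarantees that none is reported.

Purify the reporter by its tag, desialylate it and digest it. Set Tn (HexNAc, 203.0794 Da), core 1 (Hex1HexNAc1, 365.1322 Da) and the expected core 3 forms as variable modifications on serine and threonine. Misassignment is possible here, because a galactosylated core 3 chain matches the combined mass of core 1 and a neighboring Tn. Reserve the name core 1 for Hex1HexNAc1 that electron-transfer fragmentation locates at a single site.

For a model that has to lack core 1, building core 3 in a C1GALT1 knockout and checking the product by MS is a workable design. For one that need only be rich in core 3, use the COSMC-knockout material and report its measured composition.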